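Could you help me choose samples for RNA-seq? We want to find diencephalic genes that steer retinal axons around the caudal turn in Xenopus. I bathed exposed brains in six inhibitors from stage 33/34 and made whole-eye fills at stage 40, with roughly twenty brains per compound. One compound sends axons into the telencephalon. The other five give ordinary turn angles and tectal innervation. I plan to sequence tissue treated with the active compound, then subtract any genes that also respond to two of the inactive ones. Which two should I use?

Rescore your images before calling any compound inactive. A drug can stop much of the tract at the turn while the remaining axons reach the tectum at the usual angle. If such a drug becomes your negative control, you could subtract the very guidance genes you want.

1. Blind the images, and set turn landmarks, edge rules and a search endpoint from vehicle controls.
2. For each good fill, divide the greatest tract width beyond the turn by the perpendicular width at the turn. Score zero when axons arrive but none pass, and list tracts that never arrive separately.
3. Compare each compound with its vehicle siblings, which should be close to 1.
4. Where the ratio drops, check that the distal tract has really narrowed and that endings cluster at the turn. Scattered endings suggest slow growth, which a later stage can test.

Choose your two negatives from compounds that preserve both routing and this ratio. Sequence any that cause stalling as additional hits. Collect tissue early, because cue transcripts such as sema3a and slit1 can fall within hours. Bath treatment also reaches the axons, so a hit need not act through the diencephalon.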